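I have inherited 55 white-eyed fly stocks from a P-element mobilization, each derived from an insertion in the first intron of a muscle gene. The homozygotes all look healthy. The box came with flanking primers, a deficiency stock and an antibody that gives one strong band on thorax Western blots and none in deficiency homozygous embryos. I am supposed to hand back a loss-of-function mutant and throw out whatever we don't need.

Flanking PCR is tempting, but it only reports length near the insertion. An element can leave completely, with every exon intact, while a tiny or distant lesion abolishes the protein. I don't know how often that happens, and blotting will tell me for these stocks. So I will blot all 55 first, beside positive and null controls. Lines with reproducibly weak signal get crossed to the deficiency, and those that fail to complement get sequenced across the whole locus, introns included, against the parent. A normal band alone won't justify discarding a stock or making it my control.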